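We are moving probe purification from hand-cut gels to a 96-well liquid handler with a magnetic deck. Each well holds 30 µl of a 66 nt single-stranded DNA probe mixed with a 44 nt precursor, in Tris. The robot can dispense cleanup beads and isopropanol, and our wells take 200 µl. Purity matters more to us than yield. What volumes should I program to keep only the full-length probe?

Program 38% final isopropanol at 7.5% PEG as your starting point. Most of the 66-mer should bind, while only a tenth or so of the precursor follows. A generic oligo cleanup will not give you this split reliably, because each length starts binding over its own narrow range. By 44%, over half of the precursor binds too, and near 32% you lose almost half of the probe.

For sample volume X and percentage Q, have the script compute V = X/(0.625 − Q/100). It should dispense 0.375V of SPRI beads in 20% PEG and 2.5 M NaCl, then QV/100 of pure isopropanol. That means 45.9 µl and 46.5 µl, giving about 122 µl per well. Mix, separate on the magnet, wash and elute.

Calibrate the isopropanol dispense and cover the reservoir, since a three-point error can change carryover severalfold.

These estimates rest on one bead formulation, so verify them on your deck. Measure each oligo's recovery alone by fluorometry at 35%, 38% and 41%, then run purified mixtures on a gel. Choose 35% if its yield is sufficient.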